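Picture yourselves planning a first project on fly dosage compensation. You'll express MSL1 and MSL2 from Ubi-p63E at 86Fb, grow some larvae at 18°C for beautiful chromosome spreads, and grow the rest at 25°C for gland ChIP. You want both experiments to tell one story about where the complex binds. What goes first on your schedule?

Blot glands from both temperatures before you combine anything. Use one cross, one sex, one stage and one gel, with twofold dilutions and a total-protein control, and probe both proteins.

Why bother, with a constitutive promoter? Because adult females expressing this pair have more of both at eighteen degrees than at twenty-five. Yes, that's backwards from GAL4/UAS! In glands it's unproven, which is why you measure. If your levels match, carry on. If they differ, and differ again in a fresh rearing, first try doing spreads and ChIP at one temperature.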